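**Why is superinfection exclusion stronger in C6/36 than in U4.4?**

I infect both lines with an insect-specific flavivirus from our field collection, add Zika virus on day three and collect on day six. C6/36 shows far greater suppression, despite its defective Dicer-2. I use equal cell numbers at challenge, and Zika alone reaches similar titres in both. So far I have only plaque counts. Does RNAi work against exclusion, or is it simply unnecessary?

**Best answer**

Neither follows yet. Your leading untested explanation is that the isolate makes C6/36 sick. Viruses tolerated by RNAi-competent cells can badly damage deficient ones, cutting challenge yields by orders of magnitude. That could completely cover up a loss of ordinary exclusion. A day-three count misses later injury, and Zika-only wells never encounter the suspected cause.

Set up isolate-only and mock wells of both lines. Photograph them and measure MTT signal through day six. Work out percentage viability as 100 × infected / mock, always using the same line's mock. Show this alongside log10(Zika-only titre / pre-infected titre).

If C6/36 fares worse, say that the extra suppression is probably cytopathic and that RNAi's contribution remains unknown. If both stay similarly healthy, this objection recedes, although these lines differ in more than Dicer-2.

Keep U4.4 as your primary model. Healthy, persistently infected C6/36 cultures are a useful addition and may retain some exclusion, but their lower virus output complicates comparison. Evidence across viruses is thin, so check your isolate directly.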